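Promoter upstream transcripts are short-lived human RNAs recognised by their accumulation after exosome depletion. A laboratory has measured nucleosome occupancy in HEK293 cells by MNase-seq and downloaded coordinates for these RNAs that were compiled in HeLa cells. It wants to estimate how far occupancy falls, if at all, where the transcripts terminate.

An entry joins such a list by crossing a response threshold once. Noise, platform error and cell differences mean that some fraction f will not respond in the cells now being studied. If responders have mean profile R(x) and the remainder have N(x), the list average is

A(x) = (1 − f)R(x) + fN(x).

Suppose R is flat and N has a trough of depth d. Then A has a trough of depth fd, entirely supplied by nonresponders. A longer list reduces noise but leaves this bias intact. Since A alone cannot reveal R, membership must be measured separately.

Obtain replicated, stranded RNA-seq from control and exosome-depleted HEK293 cells. Normalise per ten million mapped reads, average replicates, and form (depleted + 1)/(control + 1) per nucleotide. Accept entries with sustained ratios of about two or more, testing neighbouring thresholds as well. Sparsely covered entries remain undecided.

Now draw complete, accepted and unaccepted profiles in unscaled 500 bp windows around each end. The accepted curve estimates R, and a trough concentrated in the remainder cannot be assigned to the class. Positional error also smooths R, so verify the ends independently before interpreting flatness.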